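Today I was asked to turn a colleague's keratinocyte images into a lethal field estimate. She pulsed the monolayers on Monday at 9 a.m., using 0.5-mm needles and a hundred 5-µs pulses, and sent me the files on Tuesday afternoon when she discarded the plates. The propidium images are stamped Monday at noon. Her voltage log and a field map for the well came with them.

The noon timestamp puts these images three hours after pulsing. Had she stained on Tuesday, detachment and regrowth might have narrowed the lesions and exaggerated the threshold, but these need no repeat. Cathode gas is a concern from around 100 µs, far above her pulse length. I will find the border beside the anode, perpendicular to the needle pair, and multiply the mapped field per volt there by her voltage. Not every lab finds the same behavior, so I will check that the threshold holds at a different voltage.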